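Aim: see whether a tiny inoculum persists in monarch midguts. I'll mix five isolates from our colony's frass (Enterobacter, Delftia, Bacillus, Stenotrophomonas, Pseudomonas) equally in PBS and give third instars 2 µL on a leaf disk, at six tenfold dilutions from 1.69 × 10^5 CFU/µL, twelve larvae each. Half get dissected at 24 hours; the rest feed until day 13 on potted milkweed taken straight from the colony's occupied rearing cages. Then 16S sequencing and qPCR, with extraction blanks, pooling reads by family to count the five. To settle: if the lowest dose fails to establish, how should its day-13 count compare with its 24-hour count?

I start with the lowest dose: five tenfold steps give 1.69 CFU/µL, or about three cells per larva. At 24 hours, a failed inoculum should be indistinguishable from background, and ordinarily I would expect it to stay there.

But what do the larvae eat next? The plants come from occupied cages, so they probably carry colony frass, the very source of these isolates. Larvae will swallow the same families, quite possibly the same strains, every day. Even a trace of frass can contain thousands of bacteria or more, dwarfing three cells, and the gut grows enormously over this period. Family pooling counts all these arrivals as inoculum, and extraction blanks cannot reveal them. Even exact sequence variants would not separate identical strains.

I also wonder about timing, since third instars may pupate before day 13 in a warm room, so I would sample while they are still feeding.

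Even if the lowest dose fails, I expect the day-13 count in feeding larvae to exceed the 24-hour count, plausibly by orders of magnitude, and to resemble that of the higher doses. That rise would not demonstrate persistence. I would use milkweed grown away from the colony, include PBS-only larvae at both times, and track marked isolates by selective plating or marker-specific qPCR.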